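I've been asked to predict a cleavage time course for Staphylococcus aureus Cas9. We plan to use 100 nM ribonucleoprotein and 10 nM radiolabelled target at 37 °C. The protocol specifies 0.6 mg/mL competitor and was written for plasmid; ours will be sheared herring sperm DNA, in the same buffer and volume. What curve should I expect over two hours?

The obvious fear, a smear of herring DNA hiding my bands, doesn't apply because only the target is radioactive.

What holds my attention is the swap of one bulk additive for another by weight. If additives can capture something scarce, each takes its own toll on the intended reaction. In guanidine synthesis, two compounds can both serve as the base, yet one also consumes the intermediate and cuts the yield.

My scarce item is Cas9, and herring DNA might hold more of it than plasmid does. I'd then get less product than the protocol implies and blame the protein.

With the Streptococcus pyogenes enzyme, sheared genomic DNA at this dose is much harsher than plasmid, for reasons still unclear. Wild-type amplitude drops to roughly a fifth with little extra slowing, and PAM-relaxed variants stay flat. For my enzyme, an early, low plateau is only a suspicion.

To settle it, I'll run separate plasmid and herring series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, sampling from the first seconds. I'll compare amplitudes, as fractions of total target, along with rates.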